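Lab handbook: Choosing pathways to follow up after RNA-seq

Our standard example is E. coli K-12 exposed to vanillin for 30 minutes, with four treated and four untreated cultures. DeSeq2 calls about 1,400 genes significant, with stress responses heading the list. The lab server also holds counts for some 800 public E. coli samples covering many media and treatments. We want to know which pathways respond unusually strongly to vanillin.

The stress genes heading this list swing widely under many conditions. That general variability, called transcriptional plasticity (TP), inflates their log2 fold changes (LFC) and buries constrained pathways. Regress it out before ranking.

1. Assemble several hundred same-species samples. Diverse conditions matter most, because they reveal each gene's range. Wald statistics and shrinkage address only replicate noise.
2. Remove genes under 150 bp, apply trimmed mean of M-values normalization, and calculate reads per kilobase per million (RPKM), so that values are comparable.
3. Drop genes unexpressed in over 1% of samples or in the lowest 1% of Shannon diversity, and samples with over 5% of genes unexpressed. Sparse counts distort variability.
4. Calculate each gene's mean and standard deviation (SD) of log2(RPKM + 1). Fit SD against mean by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted SD, which separates variability from abundance.
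5. Keep vanillin genes with a TP value and adjusted P < 0.05. Fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), separately for induced and repressed genes. Logarithms restrain extremes.
6. Calculate score = sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value. This rewards movement beyond expectation.
7. Sort descending and run preranked enrichment. Repeat with the same genes' LFC, labeling pathways gained, lost, or consistent at adjusted P < 0.1. Lost pathways may still respond, within their usual range.
8. Check that the Spearman correlation between TP and absolute score falls from positive to near zero, and otherwise revisit the span. Regulons should score more uniformly, with gained pathways tending toward low TP and lost ones toward high TP.
9. Report Wald rankings too and confirm new hits independently, because validation is limited and superiority over Wald ranking is untested.

Skip adjustment if you lack a diverse compendium or enough significant genes, if LFC is unrelated to TP, or if absolute change is what matters.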